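How many reactions happen when you run one reaction? Take the reduction of a nitro group on a morphine-like molecule, using hydrogen and palladium in hydrochloric acid. You get your amine, but you can also get an amine carrying chlorine, probably on its phenol ring. How it gets there is unknown.

Or take a very electron-rich aromatic bromide, and remove a protecting group with hydrochloric acid. Some molecules can lose their bromine, and others can trade it for chlorine, probably because acid makes bromination reversible. The mechanisms needn't be alike. In both flasks, conditions aimed at one group reach a second, and the intended product is split among several forms.

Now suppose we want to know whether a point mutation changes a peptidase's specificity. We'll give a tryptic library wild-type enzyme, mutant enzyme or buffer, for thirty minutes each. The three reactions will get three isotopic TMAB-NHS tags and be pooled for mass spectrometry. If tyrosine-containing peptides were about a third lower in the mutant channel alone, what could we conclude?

Notice that the samples differ in their chemical processing as well as in their biology. A processing reagent that attacks a second group selectively drains whatever carries it. The tag is our acid mixture, the side chain is our susceptible ring, and the correctly tagged peptide is our diminished product. We could announce a new taste for tyrosine that belongs entirely to one vial of label.

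The flasks couldn't tell you which residues are at risk. You have to know that impurities in TMAB-NHS can iodinate tyrosine and histidine and cyanylate cysteine. So we can't yet conclude that specificity has changed. Search for gains of 125.897 and 251.793 daltons on tyrosine and histidine, and 24.995 on cysteine. Remove every peptide with those residues from quantification, including the unmodified ones, and repeat with the tags exchanged. Report tyrosine preference as untested until you've measured it with synthetic substrates or without labels.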